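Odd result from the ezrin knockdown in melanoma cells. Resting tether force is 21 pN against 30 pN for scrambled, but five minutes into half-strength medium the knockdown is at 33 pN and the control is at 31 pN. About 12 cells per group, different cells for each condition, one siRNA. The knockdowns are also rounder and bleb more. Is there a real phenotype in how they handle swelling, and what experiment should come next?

Possibly, but I'd trust the lower resting force more than the swelling difference. Apparent tension scales with force squared, so the knockdowns rise about 2.5-fold while controls barely change. With 12 unpaired cells per group, though, 33 and 31 pN are probably indistinguishable. Test the knockdown-by-medium interaction, ideally across three independent transfections.

I'd consider these explanations, in order:

- Controls may have buffered this dose, or peaked and recovered by five minutes, while the rounder knockdowns have less spare membrane or recover more slowly. Some cells hold their tension in half-strength medium, though this varies and needs checking in your line.
- Blebs may lower the resting average, because membrane without cortex gives weaker tethers. Swelling can suppress blebbing and remove that bias.
- The siRNA may have off-target effects.

Next, follow the same cells from baseline through ten minutes of swelling, holding a tether or pulling fresh ones at about 30 seconds and 1, 2, 5 and 10 minutes. Aim for 15 to 20 cells per group, avoid blebs, and include an isotonic exchange, since flow pushes on the bead. Measure volume in parallel by confocal stacks. Add one-third and quarter-strength medium to see whether controls need a stronger shock before their force rises.

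A higher peak for the same swelling, or a rise at a milder dose, suggests less membrane reserve, slower volume recovery suggests impaired volume regulation, and matching curves after the shock suggest mainly a resting phenotype. Confirm with a second siRNA or resistant ezrin rescue, and blot for phospho-ERM, since moesin may compensate. If shape remains a confound, match spread area on micropatterns.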